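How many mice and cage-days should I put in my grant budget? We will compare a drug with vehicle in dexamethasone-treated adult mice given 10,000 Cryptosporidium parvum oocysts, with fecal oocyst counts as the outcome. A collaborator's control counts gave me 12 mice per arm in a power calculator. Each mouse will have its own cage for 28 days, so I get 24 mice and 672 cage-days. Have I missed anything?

Budget for cages of four. Dexamethasone-treated mice can develop a much weaker infection when they live alone. Expect roughly 90–95% to shed detectably in fours but only 55–60% singly, with counts several times to tens of times lower. You could pay for 672 cage-days and have too little control shedding to show that the drug works.

Rebuild the budget this way.

1. Ask how your collaborator's mice were housed. Their counts apply only if the housing matches yours. Include a pilot in fours to estimate shedding and variance.

2. Recalculate the number of independent animals, then multiply by 1 + (m − 1)ρ, where m is mice per cage and ρ is the within-cage correlation. If 12 still holds, correlations of 0.1, 0.3 and 0.5 require four, six and eight cages per arm. The middle choice comes to 48 mice and 336 cage-days, plus the pilot.

3. Order one shipment, or block by shipment, because gut microbiota vary between lots. Randomize whole cages and keep fours in both arms throughout. Pairs may not behave the same way.

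4. Allow staff time to mark every mouse and sample it repeatedly. About ten minutes in a clean beaker gives you individual pellets.

5. Average each mouse's counts over time, including mice that never shed. Analyze log(mean + 1) with a random cage effect.

6. Include quantitative PCR to verify some microscopy results, negatives among them. Confirm that controls shed as planned before judging efficacy, and report housing and any changes in group size.

The housing evidence comes from one laboratory, its size is uncertain, and drug responses were not tested, so keep the pilot even if money is tight. Individual cages remain reasonable if your own controls shed reliably in them.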